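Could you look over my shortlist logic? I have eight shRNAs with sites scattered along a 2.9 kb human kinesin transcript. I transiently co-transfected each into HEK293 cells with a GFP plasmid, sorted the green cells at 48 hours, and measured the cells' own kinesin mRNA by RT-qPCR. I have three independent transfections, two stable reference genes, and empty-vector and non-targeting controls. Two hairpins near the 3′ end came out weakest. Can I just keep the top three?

Yes, rank them as measured. Site position becomes a concern when kilobases of target are cloned behind GFP and fluorescence is the readout. That arrangement can underrate hairpins, especially those far from the junction, and calls for separate reporters of about 400–650 bp. Your GFP only marks transfected cells. You measured the endogenous message, so there is no reporter insert to bias the result.

1. For each sample, subtract the mean reference Ct from the kinesin Ct to get ΔCt.
2. Subtract the non-targeting ΔCt from the same transfection to get ΔΔCt.
3. Provided your primers amplify with close to 100% efficiency, calculate percentage knockdown as 100 × (1 − 2^(−ΔΔCt)).
4. Check that the empty-vector and non-targeting samples agree.
5. Average the three transfections and keep the best three hairpins, treating differences within replicate scatter as ties.

The two weak hairpins need no positional allowance or extra cloning, and you can set them aside. Check protein loss with your chosen three as you normally would before studying a phenotype.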